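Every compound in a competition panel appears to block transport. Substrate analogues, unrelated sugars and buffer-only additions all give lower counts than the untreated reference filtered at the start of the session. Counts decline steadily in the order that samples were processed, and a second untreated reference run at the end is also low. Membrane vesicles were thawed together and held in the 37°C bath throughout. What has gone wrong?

The vesicles have most likely lost activity while sitting at 37°C. Buffer alone and the late untreated reference are both low, so the apparent inhibition reflects processing order. Warm vesicles can become leaky, lose their driving gradient or suffer transporter inactivation. This panel cannot tell you which compounds compete, and I would repeat it rather than correct for the drift.

For the next run:

1. Thaw a fresh aliquot quickly and keep it on ice. For long sessions, thaw small aliquots as needed, and discard the ones left in the bath.
2. Warm each sample for the same short period, about 2 to 3 minutes, before starting uptake. Stagger the starts so that every tube has the same history.
3. Keep any ATP, regenerating system or electron donor fresh and cold. If an ion gradient drives uptake, create it by diluting each sample at the start of its reaction.
4. Use an uptake time within the linear range, then stop, filter and wash immediately with ice-cold buffer.
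5. Randomise the compounds, spread replicates through the session, and include a vehicle control every four to six samples. Add a background without driving force and excess unlabelled substrate as a positive control for competition.

Before committing the panel, split one thawed aliquot between ice and 37°C, and assay both at 0, 15, 30 and 60 minutes, extending to your full session length. If only the warm half declines, you have confirmed the cause and learned how long vesicles last on ice.

If both decline, repeat the last point with fresh reaction mix and freshly chilled stop buffer, changing one at a time. Recovery with fresh mix points to a decaying energy source or substrate, while recovery with cold buffer means label was escaping during washing. If neither helps, work in short blocks with a newly thawed aliquot for each.

I would trust the repeat when the first and last controls agree within about 10 to 15%.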